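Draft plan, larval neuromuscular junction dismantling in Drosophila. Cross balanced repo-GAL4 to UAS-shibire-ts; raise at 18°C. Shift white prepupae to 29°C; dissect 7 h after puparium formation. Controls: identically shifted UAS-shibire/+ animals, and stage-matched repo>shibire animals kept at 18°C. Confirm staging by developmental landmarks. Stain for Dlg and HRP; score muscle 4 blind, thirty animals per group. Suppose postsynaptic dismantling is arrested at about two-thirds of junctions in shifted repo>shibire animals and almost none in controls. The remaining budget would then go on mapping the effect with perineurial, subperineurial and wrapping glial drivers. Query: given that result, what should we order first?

Two-thirds against almost none, with thirty animals per group, is far beyond sampling noise even if junctions within an animal behave alike. The issue is what caused it. Heat alone and the UAS insertion are covered by the shifted controls. Development runs over twice as fast at 29°C as at 18°C, but matching by landmarks should remove most of that difference.

That leaves what is unique to the affected animals. They have shibire expressed at 29°C, but they are also the only ones carrying repo-GAL4 at 29°C. The warm controls lack the driver chromosome, and the cool controls carry it where GAL4 is less active and any heat-sensitive defect would be hidden. The usual repo-GAL4 is a strong driver inserted at repo itself, and a chromosome kept over a balancer can accumulate other mutations.

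Can I dismiss that on timing? Shibire acts within minutes once restrictive, although 29°C is near the low end of that range, so the block may be partial. Seven hours is also ample for changes in transcription, and covers more than half of prepupal development at that temperature. A driver effect need only slow dismantling by an hour or two to resemble arrest in a single snapshot. A glial dynamin requirement remains plausible, but I'm sure these groups cannot separate it from a temperature-dependent effect of the driver stock.

Subtype mapping would be an expensive way to find out, because three negative results could be read as redundancy among glia or weaker expression.

Order the background strain of your UAS line first, cross it to the same repo-GAL4 stock, and score identically shifted, non-balancer repo-GAL4/+ animals beside repo>shibire. Buy the subtype drivers only if the animals carrying the driver alone dismantle normally.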